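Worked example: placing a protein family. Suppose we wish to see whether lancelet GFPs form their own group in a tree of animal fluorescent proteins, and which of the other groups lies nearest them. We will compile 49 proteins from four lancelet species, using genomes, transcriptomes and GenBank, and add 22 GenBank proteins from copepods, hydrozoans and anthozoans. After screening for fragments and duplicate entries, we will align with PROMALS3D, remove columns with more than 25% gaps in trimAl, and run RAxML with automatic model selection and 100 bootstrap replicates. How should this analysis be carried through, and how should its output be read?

Your lancelet sequences differ from the comparison set in origin as well as ancestry. Many are gene predictions, whereas GenBank fluorescent proteins are often cloned and sometimes engineered. For that to create a false lancelet group, however, annotation errors would have to produce the same residues across many genes and four species. That is implausible after your screening, and a few engineered substitutions are small beside the divergence between phyla. Lancelets also make up 69% of the alignment, so they influence trimming most, but a column present only in them is 31% gaps and is removed. What remains is largely the shared barrel.

Unequal evolutionary rates and composition don't cancel between groups, and long branches can attract one another. With roughly 200 positions, this could affect the deepest connection, but it is unlikely to manufacture a whole lancelet cluster. It calls for reading the support for your two questions separately.

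Go ahead as planned. Use natural sequences where available, align all 71, and check that the chromophore tripeptide and the conserved catalytic arginine and glutamate line up. Trim with -gt 0.75, then run RAxML with -f a, -m PROTGAMMAAUTO, -N 100 and recorded seeds, and view the best tree with its branch lengths and bootstrap values.

The output is unrooted, so first look for a branch separating all 49 lancelet proteins from the other 22. I would expect one, with good support. Then see whether the next split pairs lancelets with copepods, hydrozoans or anthozoans, treating roughly 70% as reasonable support and much lower values as unresolved. You can root on the cnidarians for display if they group together, but the evidence for a lancelet and copepod pairing is the support for that split, not the rooted drawing. Report the neighbour as the nearest sampled protein family, since this gene tree alone doesn't establish species relationships or horizontal transfer.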